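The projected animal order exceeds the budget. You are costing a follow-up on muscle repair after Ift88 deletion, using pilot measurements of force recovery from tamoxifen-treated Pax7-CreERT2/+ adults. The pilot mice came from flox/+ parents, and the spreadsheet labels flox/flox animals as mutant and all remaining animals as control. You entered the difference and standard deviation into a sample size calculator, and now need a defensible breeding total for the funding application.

Check the genotypes behind the control label first. With this cross, about two thirds will be flox/+. After induction, their stem cells have only one Ift88 copy and may be less often ciliated and poorer at rebuilding muscle. Counting them as normal reduces the difference you entered.

Required numbers rise with the inverse square of that difference. If heterozygotes have half the knockout deficit, the difference falls by a third and the calculator asks for about 2.25 times as many mice per group.

1. Relabel the pilot animals as +/+, flox/+ or flox/flox.
2. Recalculate the difference and SD of baseline-normalized force using only +/+ and flox/flox mice. Do not substitute the knockouts' drop from baseline, since controls may also be below theirs.
3. Use n ≈ 16(SD/difference)² per group for 80% power at 5% significance.
4. Budget about 8n pups, and use only Cre-positive +/+ controls in the follow-up.

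Savings are not guaranteed, because the one-copy deficit rests on limited evidence. Plot all three genotypes to see where yours fall, and extend the pilot if too few +/+ mice remain.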